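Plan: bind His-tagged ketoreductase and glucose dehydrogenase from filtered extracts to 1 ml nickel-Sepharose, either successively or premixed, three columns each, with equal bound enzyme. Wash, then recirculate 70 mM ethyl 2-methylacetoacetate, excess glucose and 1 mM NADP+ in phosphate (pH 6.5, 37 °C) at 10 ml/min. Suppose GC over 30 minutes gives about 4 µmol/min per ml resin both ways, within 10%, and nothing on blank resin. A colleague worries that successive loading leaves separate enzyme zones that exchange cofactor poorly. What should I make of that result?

The obvious reading is that loading order makes no practical difference. Both sets of columns carry equal enzyme and give about 4 µmol/min per ml, and the inactive blank attributes the reaction to the bound enzymes.

Successive loading may well produce zones, because tagged protein tends to occupy the first free sites it meets. That would matter if cofactor had to diffuse between the zones, or if the flow carried too little to keep the ketoreductase supplied. Here the cofactor is dissolved and pumped through both. At 10 ml/min, liquid crosses the 1 ml bed in six seconds or less, and 1 mM cofactor delivers 10 µmol/min against a demand of 4 µmol/min. Each pass therefore turns over about 0.4 mM, or 40% of the pool. Even completely separate zones could sustain that rate. If the dehydrogenase lies downstream, its NADPH simply returns through the reservoir, after an initial mixing lag.

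Could the agreement instead come from both columns hitting the same supply limit? Ketone arrives at 700 µmol/min, so less than 1% reacts per pass, and glucose is in excess. The rate is also well below the 10 µmol/min ceiling that cofactor delivery would impose on fully separated zones. Above all, the premixed columns are the direct comparison: if separation were seriously slowing cofactor exchange, they would be faster, and they are not.

Zoning could become important at much lower flow or cofactor concentration. At 0.1 mM and the same flow, for example, fully separate zones could support only about 1 µmol/min. These runs have ten times that supply.

The straightforward reading holds. Successive and premixed loading give the same coupled activity to within about 10% under these conditions, and any zoning carries no appreciable penalty. Use whichever loading method is more convenient.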